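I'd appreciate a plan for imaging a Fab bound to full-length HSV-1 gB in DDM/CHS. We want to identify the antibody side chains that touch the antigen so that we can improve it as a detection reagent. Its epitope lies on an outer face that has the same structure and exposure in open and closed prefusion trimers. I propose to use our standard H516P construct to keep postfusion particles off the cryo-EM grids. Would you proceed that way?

Yes, H516P is a good choice here. It causes trouble when a project needs the closed trimer, because it holds full-length gB in detergent in an open, primed conformation. For an antibody that recognized only the sealed apex, I would send you to wild type or the S392C/A527C disulfide. Your Fab sees the same surface in both states, so opening costs you no information, and the proline does the job you want by preventing the postfusion form.

Purify the protein by your normal procedure. Add a modest molar excess of Fab over gB protomers, incubate on ice, and remove unbound Fab by size exclusion in detergent-containing buffer. Screen the grids for intact trimers, visible Fab density and a good spread of views.

After collection, select well-occupied particles and obtain a consensus map. Then refine locally with a mask around the Fab variable domains and their epitope, since resolution at that interface determines which contacts you can assign. Keep the H516P construct and build your contact list from the locally refined map.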